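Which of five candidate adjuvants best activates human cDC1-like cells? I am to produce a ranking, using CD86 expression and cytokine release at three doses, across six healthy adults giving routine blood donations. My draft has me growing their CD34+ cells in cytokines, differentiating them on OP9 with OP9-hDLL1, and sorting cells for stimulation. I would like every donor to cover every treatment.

The ranking depends on cell supply. If I run short, I'll be dropping doses or pooling donors, and I'll lose the within-donor comparisons. My draft invites that, because the feeder-free stage doesn't expand progenitors from non-mobilized blood. They yield more when placed on feeders from the outset with an adapted cytokine mix.

What should help me most is substituting human bone marrow mesenchymal stromal cells (MSCs) for parental OP9. That increases live yield by about an order of magnitude and raises the cDC1-like proportion. Growth support from MSCs is the likely cause, although the swap also takes away parental OP9 and lowers the radiation dose for most feeders.

On the day before sorting, I'll irradiate MSCs with 16 Gy and OP9-hDLL1 with 30 Gy. They go into round-bottom 96-well plates at 3:1, totaling 3,000 per well, in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. At 24 hours, each well receives 1,000 CD34+c-KIT+ progenitors, 100 ng/mL FLT3L, 5 ng/mL apiece of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. I'll replace half of this complete medium every six or seven days. The harvest window is days 14 to 21, and I'll fix one day for everyone.

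The harvest will be mixed, so I'll sort XCR1+CLEC9A+ cells and stimulate equal numbers. About 45 cDC1-like cells per progenitor is a loose count, and my strict gate will return fewer.

Because laboratories disagree on the gain, a pilot comes first. Two or three donors will each supply my draft protocol, direct OP9/OP9-hDLL1 and direct MSC/OP9-hDLL1. I'll match cytokines in the direct cultures, hold feeders at 3:1, and give parental OP9 30 Gy. After 14 days of coculture, I'll compare live and double-positive cells per progenitor. A clear MSC win means I screen with MSCs, staying with that lot. Anything less means I run all six donors in the simplest culture that covers every treatment.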